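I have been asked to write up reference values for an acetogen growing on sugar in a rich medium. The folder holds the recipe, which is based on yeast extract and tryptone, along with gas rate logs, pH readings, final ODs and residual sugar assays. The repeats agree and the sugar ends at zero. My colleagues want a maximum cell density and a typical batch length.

Before I average anything, I need to know what ended growth. I see no trace metals in this recipe, and metal-starved cells can finish their sugar very reproducibly while hardly growing. Plain YTF does this to Clostridium ljungdahlii, where 20 µM iron(II) should give over half as much biomass again in about half the time. I can't assume that dose transfers to other strains or lots.

So I'll open the rate logs first. An exponential climb and abrupt fall would reassure me. A long shelf with sugar still present would mean something else ran short or interfered. The pH readings will tempt me, but acid accumulates either way.

If there is a shelf, I'll divide one preculture among individual nutrient additions, iron first, with an untreated control. I'll also double the yeast extract and tryptone, separately and together, since a later shelf would suggest that they supply what is missing. Tests of pH and product inhibition follow if nothing responds.

I'll titrate whatever works until the rate climbs right up to sugar exhaustion. Those cultures will supply my reference values.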